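A substance added for one specific purpose brings its other properties along, and a control that simply leaves it out cannot tell them apart.

Microbiologists, for example, use a sugar to switch on a replacement gene in a metabolic mutant. The sugar alone can sometimes restore the missing trait, probably by bypassing the blocked step in the case of galactose. Comparing cultures with and without sugar then credits the gene falsely.

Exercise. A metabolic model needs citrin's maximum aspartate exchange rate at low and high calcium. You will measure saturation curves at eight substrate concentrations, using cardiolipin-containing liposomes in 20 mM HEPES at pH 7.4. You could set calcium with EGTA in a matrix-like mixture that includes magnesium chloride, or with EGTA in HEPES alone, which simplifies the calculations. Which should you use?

Solution. In the simpler recipe, the variable being tested is also the sole source of a general chemical property, so its side effects will enter the fitted parameters. Calcium resembles the sugar, the sensor domain resembles the gene, and charge compensation at the lipid surface is the bypass. The low-calcium rate would come out too small, building a fictitious calcium switch into the model.

Use the first recipe. Without much salt, anionic proteoliposomes can lose all measurable transport when calcium is chelated and not replaced, apparently because they become unstable. Reconstitute with 5 mM EGTA and about 3 mM MgCl₂, and calculate the totals to leave about 1.5 mM free magnesium for both curves. Run the transport domain alone as the counterpart of a mutant given no gene. If it responds to calcium similarly, don't model the difference as sensor regulation.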